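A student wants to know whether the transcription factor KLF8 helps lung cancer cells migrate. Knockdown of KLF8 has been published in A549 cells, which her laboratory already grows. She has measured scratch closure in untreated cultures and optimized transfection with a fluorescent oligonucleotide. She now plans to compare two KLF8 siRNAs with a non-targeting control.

**What should she establish first?**

She needs to know whether there is any KLF8 to silence. She should collect untreated A549 samples from several unrelated RNA-seq studies, which were not selected for a KLF8 result. For KLF8 and the modestly expressed housekeeping gene TBP, she calculates parts per million as 1,000,000 × gene value / protein-coding total. Values consistently below about one, with TBP well detected, mean the gene is probably unexpressed.

**KLF8 mRNA is nearly absent from untreated A549 cells. Does the published knockdown outweigh that?**

No. Relative qPCR sets even a faint control to one, and antibodies can recognize other proteins. Her siRNAs would probably produce no effect or an off-target one. This does not prove the paper wrong, since stocks differ and some scarce transcripts function.

**How should her plan change?**

She should shortlist expressing lines and test them beside her A549 stock by qPCR, inspecting raw Ct values, and with a validated antibody. Knockdown starts only where expression is clear under her assay conditions.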